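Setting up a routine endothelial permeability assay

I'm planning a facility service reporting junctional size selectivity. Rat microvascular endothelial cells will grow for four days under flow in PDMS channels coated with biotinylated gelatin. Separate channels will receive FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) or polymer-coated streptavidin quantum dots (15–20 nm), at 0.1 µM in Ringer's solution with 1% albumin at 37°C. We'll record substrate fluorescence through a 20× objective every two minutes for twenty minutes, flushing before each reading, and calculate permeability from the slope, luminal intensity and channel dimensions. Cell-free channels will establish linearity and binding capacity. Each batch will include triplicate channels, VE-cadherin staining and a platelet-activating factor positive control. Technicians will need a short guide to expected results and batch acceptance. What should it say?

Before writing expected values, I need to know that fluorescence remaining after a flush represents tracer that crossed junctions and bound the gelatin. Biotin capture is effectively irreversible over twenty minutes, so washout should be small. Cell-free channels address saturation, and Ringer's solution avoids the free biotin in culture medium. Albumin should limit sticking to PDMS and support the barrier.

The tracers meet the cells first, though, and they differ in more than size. Could a polymer-coated particle bypass the junctions? Principles cannot settle that, but when tested experimentally these dots appear to cross through cultured endothelial cells, accumulating several times faster than avidin in healthy monolayers. The evidence covers few conditions.

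Your controls would not identify this. Cell-free channels have no cells to cross, VE-cadherin shows only junctional structure, triplicates repeat the same behaviour, and platelet-activating factor shows only that junctions can open.

I would exclude dots from size ranking and leak criteria, and overlay their deposits on cell outlines to check for signal across cell bodies. The guide should accept batches with avidin roughly three times as permeant as phycoerythrin-NeutrAvidin, continuous VE-cadherin and a clear protein response to stimulation, even when dot flux is high.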